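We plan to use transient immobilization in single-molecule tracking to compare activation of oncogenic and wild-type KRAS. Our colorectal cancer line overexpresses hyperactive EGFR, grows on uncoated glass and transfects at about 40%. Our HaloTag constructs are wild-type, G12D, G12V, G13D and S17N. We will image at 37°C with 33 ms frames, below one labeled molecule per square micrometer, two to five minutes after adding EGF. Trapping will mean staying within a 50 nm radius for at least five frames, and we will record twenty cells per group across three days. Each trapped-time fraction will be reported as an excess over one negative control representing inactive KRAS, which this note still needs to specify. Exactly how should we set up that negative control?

My first thought is S17N, imaged after EGF like everything else. But the control has to show how much inactive KRAS gets trapped, and being unable to signal does not guarantee that.

Could chance confinement dominate the baseline? Five frames span four intervals, or 4 × 0.033 ≈ 0.13 s. Assuming diffusion at 1 µm²/s, a free molecule moves about √(4 × 1 × 0.13) ≈ 0.72 µm. Ninefold slower diffusion gives 0.72/3 = 0.24 µm, still well beyond 50 nm. Trapping should therefore mostly reflect binding or real confinement, so the control's binding partners matter.

That makes me doubt S17N. It binds nucleotide poorly and acts as a dominant negative by holding exchange factors such as SOS. Abundant active EGFR recruits SOS to the membrane, so S17N might stall at receptor complexes. One assumed 0.2 s stall every four seconds would add 0.2/4 = 5 percentage points of trapping. Several times less might be tolerable, and several times more could erase the signal, so this estimate cannot clear it.

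Would withholding EGF suffice? With hyperactive EGFR, I cannot assume that either SOS recruitment or wild-type GTP loading stops, even after starvation. Inhibiting the receptor addresses both, and wild-type KRAS can then hydrolyze its GTP with help from GAPs. Other inputs could still sustain some loading.

I would use wild-type HaloTag-KRAS in the same line, serum-starved like all groups, pretreated for about an hour with an EGFR kinase inhibitor effective against this receptor, and kept in inhibitor. I would image twenty cells across the same three days, two to five minutes after a mock addition without EGF, with labeling and solvent matched.

I expect a low baseline and am fairly confident in this choice, though the S17N artifact remains only a risk. My one precaution is to confirm beforehand, by RAF-binding-domain pull-down blotted for HaloTag, that GTP loading is near background.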